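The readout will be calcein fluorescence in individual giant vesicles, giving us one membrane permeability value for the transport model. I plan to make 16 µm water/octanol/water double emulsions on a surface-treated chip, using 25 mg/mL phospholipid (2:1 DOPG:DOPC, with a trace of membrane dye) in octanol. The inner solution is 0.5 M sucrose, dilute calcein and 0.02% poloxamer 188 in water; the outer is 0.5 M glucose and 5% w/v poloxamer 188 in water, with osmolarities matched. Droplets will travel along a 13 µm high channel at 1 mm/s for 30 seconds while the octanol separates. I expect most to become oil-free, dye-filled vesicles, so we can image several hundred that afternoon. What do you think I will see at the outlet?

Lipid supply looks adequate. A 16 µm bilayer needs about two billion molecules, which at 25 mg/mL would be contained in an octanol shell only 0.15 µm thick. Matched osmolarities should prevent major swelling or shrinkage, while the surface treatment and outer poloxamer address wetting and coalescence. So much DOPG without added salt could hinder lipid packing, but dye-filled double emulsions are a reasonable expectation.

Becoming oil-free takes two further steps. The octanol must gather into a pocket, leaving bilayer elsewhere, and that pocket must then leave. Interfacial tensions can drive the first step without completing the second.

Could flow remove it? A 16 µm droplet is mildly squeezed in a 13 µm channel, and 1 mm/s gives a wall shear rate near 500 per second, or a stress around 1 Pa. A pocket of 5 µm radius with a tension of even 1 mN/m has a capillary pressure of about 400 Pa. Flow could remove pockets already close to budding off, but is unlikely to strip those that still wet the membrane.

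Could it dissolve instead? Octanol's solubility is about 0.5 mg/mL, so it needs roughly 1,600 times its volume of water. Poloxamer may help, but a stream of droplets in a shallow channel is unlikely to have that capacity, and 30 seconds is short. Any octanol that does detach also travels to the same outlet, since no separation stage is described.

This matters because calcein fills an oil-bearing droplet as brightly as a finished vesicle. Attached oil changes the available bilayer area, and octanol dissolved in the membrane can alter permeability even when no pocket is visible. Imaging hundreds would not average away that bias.

Retained oil is only one way to fail, however. With flow and dissolution both weak, separation depends largely on surface chemistry, and I have yet to ask whether that chemistry leaves the compartment sealed. The outer poloxamer stabilises a double emulsion against coalescence, but that does not show that 5% is safe for a bilayer emerging from beneath the oil.

Here I have to rely on a small amount of experimental evidence, because the stated quantities do not predict the result. Formulations with 5% poloxamer and no glycerol can dewet readily yet rupture nearly every vesicle in doing so, possibly through gradients in interfacial tension. Other groups obtain intact vesicles at the same level, so the loss is a serious possibility rather than a certainty.

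Your outlet could thus show plenty of detached octanol, calcein spread through the surrounding solution and scarcely anything to measure. Make a small test batch first, and count membrane-labelled rings that enclose dye, since brightfield shows the oil much better than the vesicles. If filled rings are scarce against a bright background, reduce the external poloxamer to 0.1% w/v while preserving the osmotic match. Treat that as a promising adjustment, and start the permeability series when the same count shows enough survivors.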